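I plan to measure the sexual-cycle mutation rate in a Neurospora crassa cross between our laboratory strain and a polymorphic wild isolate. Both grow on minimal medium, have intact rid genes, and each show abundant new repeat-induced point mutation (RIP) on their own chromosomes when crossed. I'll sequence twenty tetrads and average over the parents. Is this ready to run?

A wild partner raises the question of whether a stock is being presumed normal without evidence, since its quirks would pass into your result. One standard wheat deletion line, for instance, misleads mappers by retaining DNA it supposedly lacks.

For your average to mislead similarly, one parent would have to be deficient. That happens with Mauriceville, which gains about 5 mutations per cycle instead of about 135 even beside a proficient mate, roughly halving the mean.

But you have evidence of activity in each genome separately, so neither parent is deficient. Go ahead. Count each mutation segregating 2:2 once per ascus, correct for detection as usual, and report the parental average as the rate for this cross.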